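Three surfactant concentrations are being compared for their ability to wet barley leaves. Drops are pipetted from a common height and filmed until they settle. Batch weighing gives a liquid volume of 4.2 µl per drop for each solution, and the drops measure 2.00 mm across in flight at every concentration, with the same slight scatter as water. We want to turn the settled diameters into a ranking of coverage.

A sphere holding liquid volume V and air fraction φ satisfies πD₀³/6 = V/(1 − φ). Defining Dₗ = (6V/π)^(1/3), a footprint of diameter D therefore gives

β = D/D₀ = (D/Dₗ)(1 − φ)^(1/3).

Thus β understates spreading when pipetting traps bubbles, as it can in concentrated surfactant. Here, however, 4.2 µl gives Dₗ = 2.00 mm, matching every solution's imaged diameter, so φ is effectively zero. Circular footprint area is then π(βDₗ)²/4, which increases with β. Calculate the ordinary spreading factor, D/D₀, and rank the solutions by it.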